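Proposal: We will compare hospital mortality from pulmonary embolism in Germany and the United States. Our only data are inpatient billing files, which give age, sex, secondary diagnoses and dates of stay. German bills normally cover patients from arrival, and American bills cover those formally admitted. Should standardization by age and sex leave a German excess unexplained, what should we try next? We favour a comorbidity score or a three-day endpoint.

Review: Both options examine only what survives an earlier sorting step. When such a step diverts the very thing being measured, the remainder reads low. Chemists risk this when they rinse fat from certain magnetic particles with acetone, which also releases the fluorinated pollutants they want, probably because the binding is partly hydrophobic.

Here, American emergency department deaths may leave as outpatient bills, making Germany look worse for recording them. This happens with infarction, and I suspect it for embolism. A comorbidity score cannot restore absent patients, and a shorter endpoint would probably magnify the bias.

First tabulate deaths by length of stay, looking for an unusually small American share on day zero. Then exclude all same-day stays, survivors as well as deaths, from both countries' numerators and denominators. Identify them by identical admission and discharge dates. Report both standardized ratios, noting that the restricted one says nothing about care of those who die on arrival day.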